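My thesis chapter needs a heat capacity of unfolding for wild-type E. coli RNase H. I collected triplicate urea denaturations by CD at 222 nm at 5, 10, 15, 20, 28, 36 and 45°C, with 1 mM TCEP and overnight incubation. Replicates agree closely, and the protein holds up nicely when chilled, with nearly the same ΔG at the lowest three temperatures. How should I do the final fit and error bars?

The nearly constant ΔG from 5 to 15°C is what stands out, because a two-state stability curve should fall ever faster as you cool past its maximum. This protein has a cold plateau that depends on one cysteine and survives both your precautions. It is attributed to non-two-state behavior of unknown mechanism, so it is no proof of added stability. Fitting through it would pull ΔCp down.

Begin with the five temperatures from 15°C upward. Convert to kelvin and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], in which ΔHs is the enthalpy at the temperature of greatest stability, Ts. Extend that curve downward with its prediction band. Expect your 10°C values to be roughly half a kcal/mol high, and your 5°C values about one. If the gap exceeds prediction and replicate uncertainty, plot them as excluded points.

Next, tabulate ΔCp with lower limits of 5, 10, 15 and 20°C, looking for a rise that levels out. Bootstrap the retained triplicates within temperatures for error bars, but print the table too, since bootstrapping cannot detect this bias.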